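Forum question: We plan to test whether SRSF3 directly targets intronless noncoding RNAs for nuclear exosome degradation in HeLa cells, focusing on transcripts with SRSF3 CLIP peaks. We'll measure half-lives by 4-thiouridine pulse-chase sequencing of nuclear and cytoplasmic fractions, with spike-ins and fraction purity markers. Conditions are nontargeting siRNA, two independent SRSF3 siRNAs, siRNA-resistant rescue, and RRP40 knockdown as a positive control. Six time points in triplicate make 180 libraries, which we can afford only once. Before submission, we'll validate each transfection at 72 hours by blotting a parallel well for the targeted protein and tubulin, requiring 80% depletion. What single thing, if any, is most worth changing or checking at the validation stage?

Let's start from the result we hope for: CLIP-positive RNAs live longer in the nucleus after SRSF3 depletion, as they do after RRP40 depletion. What else could produce it? Off-target effects are covered by two siRNAs and rescue. Pulse-chase separates decay from transcription, and spike-ins handle global shifts. Altered export matters because SRSF3 is an export adaptor, but with both fractions and purity markers we can check whether RNA has moved or disappeared.

Now we draw a second route from SRSF3 to those RNAs, running through the decay machinery itself. SRSF3 regulates the splicing and expression of many genes, and 72 hours is ample time for downstream proteins to fall. If an exosome subunit or a cofactor such as MTR4 is among them, our RNAs would be stabilized without SRSF3 ever targeting them directly. Both siRNAs would agree, rescue would reverse the effect, and the pattern would resemble RRP40 knockdown. We don't know that this happens, but none of those controls excludes it.

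Could the CLIP peaks settle it? They show binding, which need not cause decay. Unbound exosome substrates in the sequencing data could reveal a general defect, but only after we had spent our 180 libraries. And our planned blots would miss it, because we probe the SRSF3 knockdown only for SRSF3 and tubulin. Yet we already have the lysates and an RRP40 antibody, so looking is cheap.

The one change, then, is to check that the nuclear exosome machinery survives SRSF3 knockdown before we submit. We blot the control, SRSF3 knockdown and rescue lysates for RRP40, RRP6, DIS3, MTR4 and the adaptors ZCCHC8 and ZFC3H1, backed by RT-qPCR of a few known exosome substrates without SRSF3 peaks. If these hold steady, we proceed. If proteins fall or unbound substrates accumulate, we hold the libraries and move to a shorter depletion that spares the machinery, because otherwise we run a serious risk of spending our only experiment on an indirect effect.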